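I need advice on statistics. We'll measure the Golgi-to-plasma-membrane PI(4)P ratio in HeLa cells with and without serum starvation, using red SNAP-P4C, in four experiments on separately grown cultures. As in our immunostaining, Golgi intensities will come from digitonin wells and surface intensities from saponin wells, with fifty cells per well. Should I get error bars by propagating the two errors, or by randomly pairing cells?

Many reviewers would first suspect pseudoreplication, but four separate cultures give you independent units to analyse.

Both calculations are attempts to repair a separation that was introduced for an earlier reagent. Constraints like that tend to outlive the tools that imposed them, although a new tool may have quite different limits. Yours comes from anti-PI(4)P antibodies, which show one pool well in each detergent. Keeping it discards the covariance between pools. If cells bright in one tend to be bright in the other, random pairing will exaggerate the spread of ratios, and error propagation cannot recover the missing information.

With SNAP-P4C you can have real pairs, because one preparation displays Golgi, plasma membrane and endosomes together. The basis of the difference is unresolved, so stay close to the working conditions. Use 4% paraformaldehyde and 0.2% glutaraldehyde warmed to 37°C, fix for 20 minutes, and quench. Incubate on ice for 45–60 minutes with 0.5% saponin, 5% BSA and 500 nM probe, then wash cold and post-fix.

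For each cell, divide the background-subtracted Golgi mean by the plasma membrane mean, using marker-defined masks. This is a relative index, which GSK-A1 should raise and PI4KIIIβ-IN-10 should lower. Once you have confirmed that, average it by condition within each experiment, and calculate your error bars from the four experiments.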